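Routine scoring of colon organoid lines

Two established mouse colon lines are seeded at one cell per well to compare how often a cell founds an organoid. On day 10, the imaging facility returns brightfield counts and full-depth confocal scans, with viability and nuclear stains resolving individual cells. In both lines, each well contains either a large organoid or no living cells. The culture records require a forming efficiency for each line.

Visual counts mislead when one population makes small living clones that pass for empty wells. Finding those requires replating every well into a colony assay. Here the scans show that wells without organoids contain nothing alive, so there are no hidden clones to recover. Score the plates in the ordinary way.

1. Include every well that received one cell. Founders that died belong in the denominator, because their failure is part of the efficiency.
2. Conceal the line names during scoring, so that expectations cannot affect the calls.
3. Mark each well containing an organoid as positive. Count it once even if the structure has split, since it had a single founder.
4. Divide positive wells by seeded wells for each line. All surviving clones are visible, so this proportion needs no adjustment.
5. Compare the lines across independent seedings and give the uncertainty, because wells prepared together share handling effects.
6. Enter the value as organoid-forming efficiency, along with the medium and scoring day, since it describes performance under those conditions.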